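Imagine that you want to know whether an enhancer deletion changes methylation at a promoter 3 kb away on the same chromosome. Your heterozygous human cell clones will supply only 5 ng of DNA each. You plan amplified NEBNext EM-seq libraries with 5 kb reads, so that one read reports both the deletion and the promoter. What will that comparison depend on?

It depends on having enough long library, and routine denaturation, in 20% formamide at 85 °C, gives you less than you could have. You get more with two-thirds formamide at 80 °C. So, after oxidation and bead cleanup, elute in 6.6 µL and add 13.4 µL of formamide. Heat to 80 °C for ten minutes, then chill right away. Must you remove the formamide? No, APOBEC works once you dilute it into the 100 µL reaction. Add those reagents directly, and prepare every clone that way before comparing alleles.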